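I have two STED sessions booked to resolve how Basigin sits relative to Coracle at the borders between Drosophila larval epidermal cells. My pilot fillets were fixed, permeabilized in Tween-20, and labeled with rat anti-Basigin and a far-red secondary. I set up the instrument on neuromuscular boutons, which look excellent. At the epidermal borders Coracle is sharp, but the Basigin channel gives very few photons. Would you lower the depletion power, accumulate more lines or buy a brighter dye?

I would remake the samples, because those adjustments all need bound antibody to work with. Fixation before labeling can leave the epidermis without specific Basigin signal on any microscope. Boutons escape this problem, which makes them a poor reference for your setup.

Give unfixed fillets 15 minutes in the rat primary at room temperature, trying 1:100 in detergent-free saline. Wash with PBS for 3 minutes, three times over, and move directly into 4% paraformaldehyde for 18 minutes with gentle rocking. Keep Tween-20, at around 0.3% to begin with, for subsequent washing and blocking, and continue avoiding Triton X-100. Add anti-Coracle after fixation, followed by your STED secondaries, then wash and mount.

Before your booking, compare these with fixed-first and no-primary slides at matched confocal settings, and optimize dilution on the epidermal borders themselves.

This procedure has only qualitative backing and labels just the surface pool. At STED resolution, be especially wary of puncta, which antibody binding to live cells can induce. Check any fine structure in fixed Basigin GFP protein-trap larvae before interpreting it.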